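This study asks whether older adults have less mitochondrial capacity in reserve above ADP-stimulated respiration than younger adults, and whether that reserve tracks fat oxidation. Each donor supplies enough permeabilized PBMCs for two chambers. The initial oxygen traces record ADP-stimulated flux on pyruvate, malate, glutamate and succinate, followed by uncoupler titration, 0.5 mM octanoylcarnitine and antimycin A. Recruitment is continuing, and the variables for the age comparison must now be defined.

**Primary outcome.** Reserve will be (E − P)/E, where P is ADP-stimulated flux and E is the uncoupled plateau before octanoylcarnitine. Antimycin-resistant consumption will be subtracted from both.

The later plateau will not be used, because octanoylcarnitine can depress uncoupled respiration in PBMCs. Their reserve is often only around a tenth of E, so losing a tenth of E would erase it. Unequal losses could also mimic an age effect.

**Fat oxidation.** The late addition cannot supply this variable, which will be marked missing for existing traces. For new donors, a parallel coupled chamber will receive ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c. The outcome will be the final flux minus the low-malate flux.

**Quality control.** The size of the inhibition is not established. A pilot will estimate 1 − (flux after/flux before) from corrected readings bracketing the injection, alongside vehicle controls. Runs with E clearly below P will be reviewed for inhibition, drift and uncoupler dosing.

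**Models.** Reserve will be regressed on age group and, separately, on fat oxidation.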